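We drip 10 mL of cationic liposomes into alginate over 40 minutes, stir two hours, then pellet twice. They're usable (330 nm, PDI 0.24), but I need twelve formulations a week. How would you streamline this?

I'd replace the drip with rapid mixing. Try injecting all 10 mL into vigorously stirred alginate within a few seconds, then stir for 15 to 30 minutes, since adsorption is fast. Size and PDI may improve too, probably because dripping lets coated, negative vesicles stick to positive ones arriving later. If stirring can't keep pace, pump liposomes and alginate through a T-mixer at your current final ratio, starting around 10 mL/min total. Failing that, a multichannel pump and multiposition stirrer let you drip six at once.

Next, titrate the alginate both down and up, choosing a modest excess on the negative zeta plateau by size and PDI, since too little causes clumping. With less free polymer, one spin may do, and less pelleting often improves PDI. If free alginate must be thoroughly removed, keep both spins and process six together.

Make one alginate stock weekly and run two sets of six. First compare one formulation against your current method for size, PDI, zeta and payload retention. If it clumps, halve the liposome concentration.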